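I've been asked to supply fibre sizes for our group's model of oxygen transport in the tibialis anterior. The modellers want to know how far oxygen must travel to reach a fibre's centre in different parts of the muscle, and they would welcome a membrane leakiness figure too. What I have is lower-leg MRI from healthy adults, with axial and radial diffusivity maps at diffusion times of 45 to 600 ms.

A rushed answer would probably make those distances too short and the membranes too leaky, by taking axial diffusivity as D0 in the random permeable barrier model. D0 is likely about a tenth lower. I'll establish our own factor by freely fitting whole-muscle radial averages, multiply each person's long-time axial value by it, and hold τ near those fits when mapping. Believable sizes won't reassure me, as random inputs give them too. Without histology, I'll also send diameters refitted at D0 ±10%. I'll withhold permeability, which would mostly be my own D0 and τ settings.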